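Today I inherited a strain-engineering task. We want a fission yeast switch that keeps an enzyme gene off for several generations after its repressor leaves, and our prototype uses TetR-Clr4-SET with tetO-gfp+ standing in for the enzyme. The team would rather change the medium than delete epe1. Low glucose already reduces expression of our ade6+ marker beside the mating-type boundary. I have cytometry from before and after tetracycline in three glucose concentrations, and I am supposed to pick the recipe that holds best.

Picking the flask with the most dark cells at the end could give us a switch that leaks from the outset. Glucose limitation lowers Epe1, but at the tethered reporter it can also weaken silencing before any tetracycline is added, which deleting epe1 does not. Our ade6+ result concerns spreading and tells me nothing direct about inheritance. Support for the leak is still slim, so our own files must decide.

First I will draw a fixed gate containing 99 percent of GFP-negative cells. Next I will lay each recipe's untreated histogram over the silenced normal-glucose culture and an unsilenced control.

Only recipes with matching starting profiles enter the ranking. Their score will be the off fraction after release divided by the off fraction before it, compared at equal doublings as well as equal times, since a sluggish culture can appear to hold longer.

Any recipe that starts brighter goes down as "incomplete initial silencing, inheritance unresolved." I will not rescue it with that score, which cannot correct for different chromatin and becomes erratic when few cells begin off.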